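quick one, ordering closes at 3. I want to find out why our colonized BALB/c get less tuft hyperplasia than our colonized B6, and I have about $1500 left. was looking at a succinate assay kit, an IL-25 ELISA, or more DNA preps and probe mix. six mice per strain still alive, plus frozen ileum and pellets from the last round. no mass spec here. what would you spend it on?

I'd buy the DNA preps and probe mix, and use them on cecal contents. The succinate kit can wait, and skip the IL-25 ELISA, since tissue IL-25 is usually too low to measure reliably. First you need to know whether the BALB/c simply carry fewer protists.

1. Put about $500 toward protist qPCR on cecal contents from all twelve mice at cull, normalized to weight. The frozen pellets can show a large difference, but stool can look the same when cecal load is lower.
2. Hold about $500 to $600 for the succinate kit in case loads match. Cecal succinate can stay high despite a weaker tuft response. Snap-freeze weighed ileal and cecal contents at cull, and use sample blanks and a spike recovery check, because gut contents can interfere.
3. Use the rest for RNA reagents and primers for Dclk1, Sucnr1, Il25 and Il13 on the frozen ileum and distal ileum from these twelve. Read Sucnr1 and Il25 relative to Dclk1, since fewer tuft cells will lower both.

Plot each mouse's Dclk1 against its cecal load. Lower BALB/c loads with both strains on one line would point to colonization. A gap at similar loads suggests protist metabolism or bacterial consumption if succinate is lower. Otherwise it's probably the host response, which is my bet, as BALB/c tend to respond weakly to succinate.

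Add sodium succinate to today's order, since it's cheap. If you can get a few uncolonized mice of each strain, 100 to 150 mM in the drinking water for a week, alongside plain water controls, tests that directly.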